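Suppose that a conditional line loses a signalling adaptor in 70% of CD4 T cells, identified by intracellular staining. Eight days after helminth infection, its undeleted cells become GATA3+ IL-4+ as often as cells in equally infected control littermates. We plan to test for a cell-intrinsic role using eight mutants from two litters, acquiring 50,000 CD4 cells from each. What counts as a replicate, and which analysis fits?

Any analysis rests on the reference cells, which here live among a mutant majority and depend on a signal that the population makes for itself. Such cells can fail with their neighbours, probably because too few supply IL-4. Equal responses would then leave an intrinsic requirement untested, and mixed chimeras would be needed.

That problem requires the undeleted cells to be impaired. These respond as well as cells in separate controls, so their surroundings support differentiation and they are a sound reference.

Use the ordinary comparison within each animal. Gate live single CD4 T cells, divide them by adaptor staining, and calculate the GATA3+ IL-4+ frequency in each group. The mouse is the replicate, giving eight pairs for a paired test. Report the mean difference with its confidence interval, and read a consistent deficit in deleted cells as intrinsic.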